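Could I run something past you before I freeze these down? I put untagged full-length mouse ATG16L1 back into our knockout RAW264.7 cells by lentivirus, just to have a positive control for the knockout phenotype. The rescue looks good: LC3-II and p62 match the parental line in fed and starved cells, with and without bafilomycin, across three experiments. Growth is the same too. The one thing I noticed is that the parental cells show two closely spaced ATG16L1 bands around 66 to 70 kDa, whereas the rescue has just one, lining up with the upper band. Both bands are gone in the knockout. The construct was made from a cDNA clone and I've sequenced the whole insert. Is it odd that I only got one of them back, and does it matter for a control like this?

It isn't odd, and it doesn't matter for this control, so go ahead and freeze them. Endogenous ATG16L1 is alternatively spliced and commonly runs as a doublet, usually assigned to the alpha and beta isoforms. A cDNA encodes just one isoform, so a single band is what you'd expect, and yours is probably the longer beta form. Losing both bands in the knockout supports both being ATG16L1.

Matching the parental LC3-II and p62 responses across three experiments shows that this isoform is enough to restore the autophagy you're measuring. You'd only need the other if you later wanted to study isoform-specific functions.

When you freeze them, bank plenty of early-passage vials and record which isoform your insert sequence matches. Lentiviral expression can fade in RAW264.7 cells, so return to a fresh vial if the band weakens with passage.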